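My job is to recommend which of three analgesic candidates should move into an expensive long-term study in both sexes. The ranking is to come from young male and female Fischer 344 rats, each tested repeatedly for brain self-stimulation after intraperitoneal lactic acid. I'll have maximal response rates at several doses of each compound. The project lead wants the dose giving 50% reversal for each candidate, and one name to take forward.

Ordinarily I'd fix one acid concentration, pool the rats and fit curves, but that assumes everyone has a deficit to reverse. At 1.8%, females of this strain lose maximal rate and males don't, so male percent-reversal values would be noise. At 5.4% the males lose it too, but thin evidence suggests females can stay depressed for weeks. Compounds tested late would then be judged in impaired animals. Either way, I could fund the wrong one.

The ranking has to wait for a calibration, especially as results differ between labs. I'll take a few stable rats per sex through saline, 0.9% and 1.8% at 1 ml/kg on separate days, edging upward only where required and never giving females 5.4%. I want comparable, partial, temporary losses. Throughout, a rat's original baseline must return before its next test.

If one concentration delivers that, everyone gets it. Otherwise I'll try one per sex and fit the curves separately, since potency gaps between sexes could reflect acid strength. I'll rank the candidates within each sex and recommend the one that holds up best in both rankings.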